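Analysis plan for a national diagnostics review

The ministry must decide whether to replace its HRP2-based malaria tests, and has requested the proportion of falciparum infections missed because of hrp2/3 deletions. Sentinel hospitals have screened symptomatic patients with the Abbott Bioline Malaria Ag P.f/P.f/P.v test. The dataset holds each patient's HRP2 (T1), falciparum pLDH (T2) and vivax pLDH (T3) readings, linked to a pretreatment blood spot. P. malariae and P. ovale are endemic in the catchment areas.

We will first classify every T2-only result as "malaria positive, species unresolved", with no interim designation as falciparum or suspected deletion. Malariae and ovale apparently produce this pattern in most cases, so accepting the line's label could inflate the deletion estimate severalfold and prompt a needless change of tests. These specimens will undergo four-species PCR. Only confirmed falciparum will enter the denominator and proceed to deletion typing. As evidence for the cross-reaction differs among laboratories, we will verify it locally by reporting line patterns for each PCR species before advising the ministry.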